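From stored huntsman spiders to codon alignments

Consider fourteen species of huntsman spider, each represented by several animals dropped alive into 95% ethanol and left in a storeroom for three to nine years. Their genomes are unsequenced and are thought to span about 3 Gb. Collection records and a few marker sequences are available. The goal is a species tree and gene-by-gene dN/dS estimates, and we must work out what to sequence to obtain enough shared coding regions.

A hasty estimate would allow these animals only tens of genes from RNA, and could be a hundredfold too low. It confuses the loss of intact molecules with the loss of their sequence.

A living spider holds many copies of each expressed transcript, with introns already removed. Ethanol withdraws water, probably slowing their breakdown. Different copies break at different places, so surviving fragments overlap and can be assembled. By contrast, if coding DNA totals 30 Mb, only 30/3,000, or 1%, of shotgun sequence is coding. Capture returns only baited loci, and recollecting takes seasons. RNA therefore deserves the first attempt, and the procedure follows from its condition.

Because RNA may be scarce, use an entire animal, saving another as a voucher. Blot it, pulverize it over liquid nitrogen, and extract in 900 µl of TRIzol with 8 µl of glycogen carrier, scaling up for large bodies.

Because longer fragments overlap better, rank extracts by their Bioanalyzer Pico size distributions. Natural 28S cleavage makes integrity scores unreliable.

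Because input is low, synthesize and amplify cDNA before Nextera XT preparation. Isolate 500–700 bp fragments by two-sided bead cleanup and sequence paired 250 bp reads.

Because assembly produces redundant versions, follow Trinity or rnaSPAdes with CD-HIT at 90% identity and predict coding regions from the longest transcripts. Whole bodies also contain prey and microbes, whose sequences must go.

Because comparisons require orthologs, search arachnid OrthoDB groups using HaMStR at E < 1e-20 and cross-check with OMA. Build the tree from alignments at least 200 amino acids long and no more than 50% missing.

Good extracts should approach 90% BUSCO recovery and share a few thousand single-copy genes. The argument cannot predict how many specimens will fail, so pilot several, including the oldest. Separate complete from fragmented BUSCOs, inspect 3′ bias, and subsample reads to assess depth. Repeated failure justifies DNA or fresh animals. These expectations are unestablished for 70% ethanol, formalin, decades of storage, or expression measurements.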